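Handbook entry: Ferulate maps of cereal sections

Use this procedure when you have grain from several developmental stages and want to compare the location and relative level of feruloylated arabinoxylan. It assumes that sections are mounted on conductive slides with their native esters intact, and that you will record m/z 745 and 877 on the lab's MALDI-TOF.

1. **Combine GH11 xylanase with acetylxylan esterase.** With xylanase alone, heavily acetylated young tissue produces peaks at 743 and 875 whose M+2 isotopes pass for ferulate.
2. Test the esterase on a feruloylated standard, because the target ester must survive. Avoid alkali, which cleaves it.
3. Desalt both enzymes into water to limit ion suppression. Mist at 0.3 µL/mm² with about 5 U/mL xylanase, then hold at 40 °C and saturated humidity for three hours.
4. Titrate the esterase on the youngest sample until no 42 Da ladders remain. Treat all stages alike so that their oligomer pools are comparable.
5. Omit esterase on neighboring sections to see which stages are acetylated.
6. Apply internal standard uniformly, since response varies with age, followed by DHB with equimolar dimethylaniline for even coverage.
7. Check that 745 and 877 outlast 743 and 875. Subtract predicted M+2 signal from any leftovers, and distrust small differences.
8. Treat feruloylated-to-nonferuloylated ratios as relative, because ionization efficiencies differ.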